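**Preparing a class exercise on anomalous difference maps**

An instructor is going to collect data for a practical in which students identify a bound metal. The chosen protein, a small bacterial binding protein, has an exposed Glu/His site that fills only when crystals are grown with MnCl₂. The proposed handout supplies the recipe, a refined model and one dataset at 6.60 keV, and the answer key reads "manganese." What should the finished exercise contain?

The exercise should have students identify an element by the jump in signal across its edge. The recipe cannot supply the answer, since a site that requires manganese salt can give a stronger signal at the zinc edge and may contain zinc that no one supplied. A manganese-edge map can miss that zinc, while a lone zinc-edge map can make manganese look like zinc.

The instructor should provide a fluorescence spectrum taken at about 12 keV and datasets at about 6.50 and 6.60 keV. If the spectrum shows zinc, the same crystal should also be measured at about 9.60 and 9.70 keV. Any further metal needs its own pair, with each edge located by a fluorescence scan.

Students then calculate all maps with one set of phases and one resolution limit. To compare peaks, they first try dividing the site peak by the mean peak of well-ordered sulfurs in each map. The answer key should assign a single metal if only its edge produces a jump, and a mixed site if two or more edges do.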